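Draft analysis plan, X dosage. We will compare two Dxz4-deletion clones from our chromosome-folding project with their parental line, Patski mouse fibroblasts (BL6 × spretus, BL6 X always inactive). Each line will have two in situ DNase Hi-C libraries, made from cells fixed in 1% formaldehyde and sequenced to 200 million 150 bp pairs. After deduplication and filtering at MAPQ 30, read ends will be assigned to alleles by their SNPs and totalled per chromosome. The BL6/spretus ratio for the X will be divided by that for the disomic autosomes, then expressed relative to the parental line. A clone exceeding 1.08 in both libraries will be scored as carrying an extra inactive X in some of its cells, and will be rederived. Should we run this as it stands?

A threshold of 1.08 corresponds to an extra inactive X in about 8% of otherwise disomic cells, provided read yield per copy stays constant. Counting noise is negligible at this depth, even after most reads are lost to filtering and allele assignment. Mapping bias towards BL6 should cancel against the parental line, and the deletion removes too little sequence to affect a chromosome total. Loss of the spretus X would also raise the ratio, but cells lacking their only active X should not survive.

The weaker assumption is constant yield. A Hi-C read requires chromatin to be cut, ligated and recovered. Very light digestion favours accessible chromatin, while extensive digestion reduces that preference but destroys useful ligation substrates. A working DNase Hi-C preparation is a partial digest of fixed chromatin, so some dependence on packing can remain. Summing over a chromosome cancels a mere redistribution of contacts, but does not cancel a change in how readily that chromosome yields fragments.

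Here the deletion is intended to alter the folding of the very chromosome being counted. If it makes the inactive X more recoverable, the ratio could rise with no change in copy number. The autosomes would not share that shift, the parent would not have it, and both libraries would reproduce it. Whether it would reach 8% is unknown, but the plan cannot distinguish it from a real gain. Rederivation could then discard sound clones for showing the phenotype under study.

The Hi-C should go ahead, but the scoring rule should change. Treat a ratio above 1.08 as a flag, and rederive only if low-coverage sequencing of purified genomic DNA from the same passage, analysed by allele against the parent, confirms the gain. Confidence is high that this check is warranted, although the folding bias itself remains only a risk.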